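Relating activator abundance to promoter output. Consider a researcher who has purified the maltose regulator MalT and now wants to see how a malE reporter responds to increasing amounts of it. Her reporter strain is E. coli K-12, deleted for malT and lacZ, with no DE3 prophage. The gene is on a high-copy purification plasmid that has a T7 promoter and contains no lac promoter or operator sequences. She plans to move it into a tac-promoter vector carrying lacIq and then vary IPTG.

Her plan is appropriate. Subcloning can sometimes be skipped when a gene is in a high-copy T7lac vector, because such plasmids can give modest, IPTG-dependent expression even in hosts without T7 polymerase. That control, however, requires a lac operator from which IPTG can release LacI. This plasmid has no operator, and the host has no inducible T7 polymerase. Any background MalT production would therefore be beyond the control of IPTG.

She should transfer malT, with a suitable ribosome-binding site, into the tac vector, verify the insert and transform the reporter strain. She should then grow cultures across an IPTG series, harvest them at the same density, and measure both reporter activity and MalT abundance. An immunoblot normalized to total protein supplies the latter, with the malT-positive parent marking the native level.

Activity is best plotted against measured protein, since abundance need not be proportional to inducer. Empty-vector cultures at each dose show whether IPTG alone affects the reporter. They also supply the true baseline, because tac promoters leak.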